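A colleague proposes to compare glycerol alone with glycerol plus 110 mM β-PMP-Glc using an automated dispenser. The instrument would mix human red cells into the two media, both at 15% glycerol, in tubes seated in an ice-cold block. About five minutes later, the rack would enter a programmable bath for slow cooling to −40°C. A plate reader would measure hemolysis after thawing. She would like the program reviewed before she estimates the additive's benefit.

The cold block is the part to change. It makes handling uniform, but it also takes away the effect she wants to measure. Red cells given this dose and kept briefly at ice temperature emerge from slow freezing with only about a fifth intact. The glycerol controls are largely indifferent to the chill and keep roughly a third. Treating both arms alike therefore won't cancel the problem, and precise dispensing would only make the misleading answer more reproducible.

The rack and reagents should be at room temperature, with a programmed pause of 5–10 minutes between mixing and cooling. She can then expect about half of the treated cells to survive.

The pause must be counted from each tube's mixing time. A timer started after a long dispensing run would overexpose the first tubes, and survival drops again at around half an hour. Finished racks should never queue for the bath.

I would approve the program with small, staggered racks, treated and control tubes side by side, and eight minutes at room temperature for every pair.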